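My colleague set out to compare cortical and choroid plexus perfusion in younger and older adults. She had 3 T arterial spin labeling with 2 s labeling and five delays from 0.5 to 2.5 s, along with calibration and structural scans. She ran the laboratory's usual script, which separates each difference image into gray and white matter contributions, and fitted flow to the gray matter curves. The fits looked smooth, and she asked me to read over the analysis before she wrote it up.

The analysis needs rerunning with cerebrospinal fluid (CSF) as a third compartment. The script assumes that fluid carries no label, yet labeled water reaches it around both cortex and plexus and persists, given a T1 near 4.3 s. Even at these delays, the omission can add roughly 10% to cortical signal and 30% to plexus signal without spoiling the fits. Older adults generally have more CSF, so the error may not cancel between groups.

She should start by placing the gray, white and CSF fractions on the perfusion grid and verifying that the plexus is classed as gray.

Next she should reduce arterial signal. This means fitting every voxel with the Buxton model plus 2·α·M0b·aBV·exp(−ATT/T1b) and removing the added term, which lasts for the label duration starting at arrival time ATT. The symbols α, M0b, aBV and T1b denote labeling efficiency, blood equilibrium magnetization, arterial blood volume and blood T1.

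The decisive change comes next. At each delay, she should solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares in a sliding 5×5 window, with known fractions p and unknown signals m. Flow comes from the kinetic fit to mGM, using a plexus region that takes in adjacent fluid.

She should not report mCSF as blood–CSF exchange. It is unstable in windows with little fluid and retains arterial signal elsewhere. An early peak that drops quickly betrays the arteries, since true fluid signal builds slowly.

Finally, she should rerun the same pipeline without CSF and plot the percentage difference against delay and gray fraction in 10% bins, dropping voxels with more than 30% white matter. Reductions from modeling CSF should cluster beside ventricles and sulci. Her paper should describe them as differences between methods, because some of the change is arterial and greater accuracy has been demonstrated only in simplified simulations.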